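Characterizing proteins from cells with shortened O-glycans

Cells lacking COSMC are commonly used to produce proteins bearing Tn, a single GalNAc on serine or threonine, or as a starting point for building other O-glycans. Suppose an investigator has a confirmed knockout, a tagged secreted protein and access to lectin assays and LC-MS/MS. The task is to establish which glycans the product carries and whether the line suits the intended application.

The most consequential choice is the glycan list used in the search, and it should include core 1. COSMC is the chaperone for the core 1 synthase, C1GALT1, so its deletion leaves the synthase gene intact. A MUC1 reporter from COSMC-knockout HEK293 cells engineered to make core 3 yields minor glycopeptides assigned as core 1, probably through residual synthase activity. ELISA with peanut agglutinin appears not to register them. Results differ between laboratories, and the effect is not established for other proteins or cell types, so investigators should test their own material.

A negative ELISA is no reason to shorten the list. It is silent about amounts below its detection limit, and a closed search that omits core 1 will report none whatever the sample contains. Proceed as follows.

1. Express the same tagged protein in COSMC and C1GALT1 knockouts, both without core 3 engineering.
2. Purify by the tag. Enrichment with the Tn-binding lectin VVA can bias recovery against core 1, whereas Jacalin binds both structures.
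3. Desialylate and digest the two preparations, then analyze them side by side by LC-MS/MS with electron-transfer fragmentation.
4. Allow Hex1HexNAc1 (365.1322 Da), HexNAc (203.0794 Da) and any other expected glycans as variable modifications on serine and threonine.
5. Accept core 1 only when Hex1HexNAc1 is placed on a single residue. This is especially important when the analysis is extended to core 3 lines, since galactosylated core 3 has the mass of core 1 plus a separate Tn.
6. Compare the samples. Localized signal above the C1GALT1-knockout background indicates residual core 1.

The application then determines the host. Where core 1 must be absent, deleting C1GALT1 is a workable route because it removes the synthase itself, and the product should be verified by MS. Where a little core 1 would leave the conclusion unchanged, keep the COSMC knockout.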